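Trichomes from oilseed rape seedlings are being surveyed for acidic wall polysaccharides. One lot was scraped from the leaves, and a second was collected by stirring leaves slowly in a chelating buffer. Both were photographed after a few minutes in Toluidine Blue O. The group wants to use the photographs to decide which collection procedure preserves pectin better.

Most people would pick the lot with more purple cells. Consider, however, how that count arises.

A cell scores positive once it has bound enough dye to be seen, which takes both binding sites and time. The count at any moment therefore equals the stainable cells minus those still waiting to color. Two lots can be compared fairly only when the waiting group is nearly empty in each.

Handling can change the wait. Vortexed Arabidopsis trichomes color within five minutes, whereas gently stirred ones should be given about an hour. Wall damage letting dye in is the probable, unconfirmed reason, and scraping could give a similar head start.

It follows that the stain must run until the counts stop climbing. Begin with an hour in 0.01% dye in the dark. Because rape may differ from Arabidopsis, sample both lots at 5, 30, 60 and 120 minutes and select one time on their shared plateau. Suspect depletion only if lengthy staining and Ruthenium Red both give weak color, then verify it chemically.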